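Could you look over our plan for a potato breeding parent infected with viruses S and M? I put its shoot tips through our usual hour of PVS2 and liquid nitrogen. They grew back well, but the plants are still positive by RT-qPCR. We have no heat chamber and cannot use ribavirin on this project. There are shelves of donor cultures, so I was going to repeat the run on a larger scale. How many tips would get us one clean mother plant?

Change the exposure before you increase the numbers. Keep the tips in PVS2 so long that only around 3–5% make shoots after freezing. Your good recovery probably means that infected cells near the meristem are being protected along with the healthy ones.

Low regrowth is not enough in itself. A very short soak also kills tips, yet the survivors tend to stay infected, as they do after a somewhat longer soak or a very long one without freezing. Severe solution stress and freezing seem to be needed together, although the reason is not established.

Begin with a pilot. Give 1 mm apical tips 24 hours in 0.3 M sucrose and 16 hours in 0.7 M. Divide them among 120, 135 and 150 minutes of PVS2 at 22°C, since a quarter of an hour can separate fair regrowth from almost none. Plunge them on foil into liquid nitrogen for one hour. Rewarm them in 1.2 M sucrose preheated to 40°C, and let them stand for 20 minutes at room temperature. After a night on 0.6 M sucrose, put them on recovery medium and keep them dark for a week. Score only organized shoots, because living tissue greatly overstates recovery, and adopt the time that leaves a few percent.

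Now work out the batch. Multiply the regrowth fraction by the expected clean fraction to get y. You need ln(0.05)/ln(1−y) tips for a 95% chance of at least one success. If you assume that 4% regrow and a third of those are clean, that is about 225, and I would add a generous margin.

Assay every recovered plant for both viruses by RT-qPCR after three months. Check the negatives again after three months in the greenhouse. These settings have little evidence behind them, and it concerns virus S, so watch the virus M results especially closely.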